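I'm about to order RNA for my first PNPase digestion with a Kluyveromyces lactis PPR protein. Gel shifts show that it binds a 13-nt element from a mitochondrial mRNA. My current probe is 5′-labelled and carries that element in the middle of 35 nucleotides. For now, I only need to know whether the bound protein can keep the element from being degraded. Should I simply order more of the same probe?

Move the element to the 3′ end, leaving 0–1 nt after it and a free hydroxyl. Your probe's tail could let PNPase load and chew straight through the bound site, giving a false negative.

Score surviving full-length RNA against a protein-only lane, expecting no shorter band. Protection may be partial, but should grow with protein dose and vanish with BSA or a nonbinding RNA. Save boundary mapping for Dis3 on a separate tailed substrate.

Support for this design is thin and labs disagree, so digest your old probe alongside to check.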